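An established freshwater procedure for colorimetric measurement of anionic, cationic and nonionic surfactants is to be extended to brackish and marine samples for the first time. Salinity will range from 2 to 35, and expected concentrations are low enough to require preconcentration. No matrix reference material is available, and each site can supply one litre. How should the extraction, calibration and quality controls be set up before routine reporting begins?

Validate each surfactant class in saline water first, because salt alters both recovery and dye partitioning.

1. Start with 250 mL on 500 mg polymeric SPE cartridges, allowing duplicates, a spike and a reserve. Desalt with 10 to 20 mL water, then elute with methanol, followed by acidified methanol.
2. Separate the classes by ion exchange, since anionics mask cationics and cationics inflate cobalt thiocyanate readings of nonionics. Alternatively, try extracting on C18, then passing the flow-through over graphitized carbon. Keep these eluates apart to preserve the partial separation, run all three assays on each, and add the amounts afterwards.
3. Compare extracted calibrations at salinities 0, 2, 15 and 35. If slopes differ by over 10%, use matrix matching or standard addition.
4. Spike pooled real water with a mixed standard before and after extraction, aiming for 70 to 120% recovery and RSD below 20%. Report recoveries, as cationics and nonionics may fall short.
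5. Establish detection limits from seven low spikes and seven blanks, and test breakthrough and holding time.
6. Include saline blanks, spikes and duplicates in every batch, and report as reference surfactant equivalents.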